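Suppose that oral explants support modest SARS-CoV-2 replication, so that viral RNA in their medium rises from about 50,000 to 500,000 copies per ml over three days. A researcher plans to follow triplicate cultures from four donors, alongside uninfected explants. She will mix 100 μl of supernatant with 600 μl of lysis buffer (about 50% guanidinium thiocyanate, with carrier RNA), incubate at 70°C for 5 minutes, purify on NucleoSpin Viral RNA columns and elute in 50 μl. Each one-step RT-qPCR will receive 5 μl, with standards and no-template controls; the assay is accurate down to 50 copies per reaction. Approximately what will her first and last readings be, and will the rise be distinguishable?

Following the copies through the procedure, 100 μl of medium at 50,000 copies per ml contains 5,000 copies. Eluting in 50 μl and using 5 μl puts a tenth of those into the reaction, or 500 copies at full recovery. The final sample gives 5,000 by the same arithmetic. The 600 μl of lysis buffer does not dilute the result, provided the whole lysate goes through the column.

The step I would question is the heating, since RNA can degrade at 70°C. Here, though, it sits in roughly 3.5 to 4 M guanidinium thiocyanate, which inactivates RNases, and five minutes causes little chemical cleavage. A brief incubation at this temperature is a normal part of this type of extraction, and a short qPCR amplicon tolerates occasional breaks. Heating and purification together would have to lose more than 90% of the RNA to push the first sample below 50 copies per reaction, which is very unlikely.

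Column recovery could also distort the comparison if it were much worse at one concentration than the other. Carrier RNA vastly outweighs the viral RNA in both samples, so it limits adsorption losses and makes their behaviour similar. A rough recovery of 50 to 90% would lower both readings by about the same proportion and preserve the ratio.

She should therefore read nominally 500 copies per reaction at first and 5,000 at the end, or roughly 250 to 450 and 2,500 to 4,500 after ordinary losses. Converted back to medium, those are at or somewhat below 50,000 and 500,000 copies per ml. Even the first reading is about five to ten times the assay's limit, and the tenfold rise corresponds to about 3.3 cycles, against typical technical scatter of a few tenths of a cycle. The rise will be clearly distinguishable.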